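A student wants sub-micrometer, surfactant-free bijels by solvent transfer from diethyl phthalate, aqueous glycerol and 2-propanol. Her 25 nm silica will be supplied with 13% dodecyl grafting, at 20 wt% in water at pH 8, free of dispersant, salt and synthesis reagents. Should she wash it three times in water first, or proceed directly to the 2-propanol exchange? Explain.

Model answer: Commercial dispersants could disturb the interface, but this stock contains none. The plan does resemble a risky one, in which particles enter a new solvent carrying a surface state imposed by an earlier treatment. For that to spoil the product, something must have left them in the wrong state. In freshly grafted silica it is acetic acid, which holds the dispersion near pH 3 after three washes and leads, by an unproven mechanism, to roughly tenfold coarser domains.

That acid is absent here, and washing has nothing to remove. She should proceed directly, centrifuging and redispersing twice in 2-propanol to 30–40 wt% solids, then casting a near-critical precursor with 16 wt% particles. Acid-washed or acid-grafted stock would need raising to pH 7–8 before transfer, but hers already stands at the value that suits 13% coverage.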